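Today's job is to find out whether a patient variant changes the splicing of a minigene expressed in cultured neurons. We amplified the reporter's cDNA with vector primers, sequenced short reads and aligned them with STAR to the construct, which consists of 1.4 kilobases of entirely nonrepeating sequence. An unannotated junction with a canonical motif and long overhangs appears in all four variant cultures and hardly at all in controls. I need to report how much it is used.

STAR can invent an intron when it splits an unspliced read between similar nearby repeats, especially in libraries rich in intronic RNA. Motifs and recurrence would not reassure me in that case, and I would screen for flank similarity and copy number. Here, though, the reads come from a construct with no repeated sequence, so there is no second copy to jump to. The usual checks apply. I will divide the new junction's reads by the total for it and its competing junctions in each culture, then compare variant with control.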